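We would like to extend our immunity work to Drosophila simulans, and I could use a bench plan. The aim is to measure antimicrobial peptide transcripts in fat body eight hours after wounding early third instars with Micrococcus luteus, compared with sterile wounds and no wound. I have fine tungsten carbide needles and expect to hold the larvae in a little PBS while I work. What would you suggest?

Try wounding under mineral oil, with the bacteria applied first. In D. melanogaster of this stage, a puncture in PBS can release gut and fat body, and your larvae are similar enough to plan for the same loss. Oil may prevent it, but needs a short comparison with your species and bacterium.

Briefly dip the infection group in M. luteus suspended in PBS, then lift them into 50 µL of oil on an eight-sheet parafilm cushion. Both control groups go into clean oil. Insert the needle laterally at abdominal segment 7 or 8. Rest all three groups in oil on ice for ten minutes before returning them to food. At harvest, accept wounded animals only with a melanized clot and no exposed organs.

For the comparison, have one person do about 30 larvae in each liquid, taking the liquids in turn and changing nothing else. Record extrusions and, a day later, living larvae with clots. If neither works, revisit depth and handling. If both work, carry on in PBS. If oil clearly yields more intact animals, make it your simulans protocol.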